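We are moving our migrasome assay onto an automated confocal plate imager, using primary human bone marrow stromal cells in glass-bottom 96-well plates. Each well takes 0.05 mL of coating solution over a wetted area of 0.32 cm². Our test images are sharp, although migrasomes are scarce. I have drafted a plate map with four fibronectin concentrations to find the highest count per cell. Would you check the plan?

Add wells with poly-L-lysine at 5 µg/cm². Your solution should be 5 × 0.32 ÷ 0.05, or 32 µg/mL. A fibronectin series cannot reveal a better coating, and these cells need not migrate to form migrasomes, since retracting edges also produce them. Poly-L-lysine is likely to give more, perhaps by gripping fibres more tightly. Fix at 24 hours and have the software search a complete ring around each cell. Because the evidence is slim, compare median counts with fibronectin at 5 µg/cm² on three independently prepared plates before committing.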